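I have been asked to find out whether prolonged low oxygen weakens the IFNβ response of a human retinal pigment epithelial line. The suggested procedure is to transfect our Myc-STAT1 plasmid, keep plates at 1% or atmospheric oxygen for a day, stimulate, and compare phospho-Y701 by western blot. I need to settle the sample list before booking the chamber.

My first question is whether I need the plasmid at all. These cells make STAT1, and adding more brings a risk. Overexpressed STAT1 can become phosphorylated with no added interferon, even where IFNAR1 is absent. Two equally dark bands could then persuade me that oxygen makes no difference when signaling is actually impaired.

I shouldn't assume my cells will do this. Support for it amounts to unquantified blots from a single mouse fibroblast setup, while STAT1-GFP is quiet at rest in U3A cells and exposes defects in Huh-7 replicon cells. Nobody has pinned down why, so working in human cells is no guarantee either.

My main experiment will therefore use untransfected cells at both oxygen levels, each with and without one hour of IFNβ. I'll probe phospho-Y701 and total STAT1. If low oxygen reduces the amount of STAT1, that alone could weaken the phospho band.

Should we need the tag for later pulldowns, I'll do a pilot at atmospheric oxygen, where signaling should be intact. First I'll set up untransfected, empty-vector and Myc-STAT1 wells, each with and without the hour of IFNβ. Next I'll make the matching set in IFNAR1-knockout cells and blot everything with both antibodies. A band in resting knockout cells that comes with Myc-STAT1 and not empty vector would tell me the background bypasses that receptor, although knowing so wouldn't fix it.

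Then I'll judge the parental lanes. Little signal at rest and a clear jump with IFNβ would let me keep the plasmid. A heavy baseline with little increase would send me toward native expression levels, first with less DNA and then perhaps a weak stable line. I can't count on either helping, so I'd redo the pilot and drop the construct if it still failed.

I'll book the chamber for untransfected cells and answer the oxygen question from their own STAT1.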